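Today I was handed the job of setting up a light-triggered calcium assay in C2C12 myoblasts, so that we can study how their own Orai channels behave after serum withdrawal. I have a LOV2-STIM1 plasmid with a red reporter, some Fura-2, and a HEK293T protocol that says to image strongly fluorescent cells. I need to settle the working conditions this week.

I should question that selection rule before copying it. With only endogenous Orai available, more actuator can mean a smaller calcium response, even though almost any expressing HEK293T cell will do. That warning comes from a single β-cell line, so I cannot assume it holds for myoblasts.

Co-expressing the matching Orai would be the usual remedy, since it makes responses largely independent of expression. But the native channels are what we want to measure, so I will titrate the actuator.

I will transfect several DNA doses and record everything from barely red to very bright, keeping the nonresponders. Fura-2 excitation will itself switch on LOV2, so only my first ratio frame counts as resting calcium. I will take the ratio change at about 100 seconds, plot it against reporter intensity, and test for a correlation in either direction. I also want resting ratio against intensity, to reveal leak.

If the bright cells do worse, I will use lower expression. Either way, I will compare serum conditions within the same brightness window, so that an expression shift cannot pass for channel regulation.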